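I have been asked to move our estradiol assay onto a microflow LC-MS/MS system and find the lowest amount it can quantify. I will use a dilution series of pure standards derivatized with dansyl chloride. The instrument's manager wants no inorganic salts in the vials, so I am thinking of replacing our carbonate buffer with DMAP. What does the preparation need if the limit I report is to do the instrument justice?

A quick run with DMAP would blame the instrument for signal lost through my choice of conditions. With dansyl chloride, I would give up about a third relative to carbonate, and with pyridine-3-sulfonyl chloride more than half. Nobody knows why, and DMAP slightly beats quinuclidine with the aryl fluoride MPDNP-F. For my reagent, though, quinuclidine in acetonitrile roughly matches the buffer without salts. I will give each dried standard 20 µL of dansyl chloride (2 mg/mL) and 20 µL of quinuclidine (1 mg/mL), both in acetonitrile, heat at 60 °C for 15 minutes, evaporate, and redissolve in 40 µL of mobile phase.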